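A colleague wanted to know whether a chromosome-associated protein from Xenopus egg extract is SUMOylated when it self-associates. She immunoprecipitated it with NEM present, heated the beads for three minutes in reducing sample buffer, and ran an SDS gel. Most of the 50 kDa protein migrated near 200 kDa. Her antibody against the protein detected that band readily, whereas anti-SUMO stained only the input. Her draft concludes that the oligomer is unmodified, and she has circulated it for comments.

An oligomer that holds together in SDS can keep some epitopes hidden after transfer while others remain fully detectable. The strong protein band therefore does not show that anti-SUMO could reach its target, and the input shows only that the antibody works. The conclusion needs a blot of subunits released from the oligomer.

1. Repeat the immunoprecipitation with NEM and split the washed beads evenly. Give one portion the original three-minute treatment.
2. Subject the remainder to prolonged incubation in 2× SDS loading buffer, made with 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. This is the essential change. Reasonable but unvalidated first choices are 5, 15, 30 and 60 minutes at 95°C. Use lower temperatures for longer if the protein breaks down or aggregates.
3. Blot for the protein and take the least severe condition that converts almost all of the 200 kDa species. The 50 kDa band must gain intensity, because a vanishing oligomer could otherwise reflect lost material.
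4. Run that sample next to the three-minute reference and a SUMO-positive control. Probe for the protein and for SUMO, expecting a singly modified subunit near 65–70 kDa and another 15–20 kDa for each additional SUMO.
5. Check the reference for modified monomers that were there already. If they are plentiful, isolate the oligomer before dissociating it.
6. Confirm any new band with a SUMO protease. An acceptor-site mutant is an alternative, although it might also fail to assemble.

A SUMO band that emerges with dissociation and coincides with the protein would support masking. The evidence for this effect is qualitative and comes from a couple of related kinases, so it may not apply here. If conversion succeeds, the control is detected and the released subunits remain blank, she can report that no SUMO was detected.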